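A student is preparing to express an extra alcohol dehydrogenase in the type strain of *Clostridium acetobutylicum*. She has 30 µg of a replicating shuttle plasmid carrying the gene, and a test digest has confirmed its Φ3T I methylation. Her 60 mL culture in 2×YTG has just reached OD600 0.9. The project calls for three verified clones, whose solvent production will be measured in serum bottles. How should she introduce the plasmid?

The plasmid replicates, and only three clones are required. Efficiency will therefore not limit this experiment, and the student should electroporate today's culture by the classic method.

Harvest density becomes important when the work needs a large library or depends on rare integration of a non-replicating vector. Cells collected near OD600 1 may give only thousands of transformants per microgram. For those demanding jobs, one harvests at 0.2–0.25, grows about five times more culture and washes twice, although laboratories differ on the benefit and it should be checked with a control plasmid. Here, even a hundred transformants per microgram would be ample.

The procedure is as follows, with the cells kept anaerobic throughout.

1. Chill the culture and centrifuge it at 5,000 × g for 10 minutes at 4°C.
2. Wash the pellet once in ice-cold, oxygen-free buffer containing 270 mM sucrose, 5 mM Na₂HPO₄ and 5 mM NaH₂PO₄ at pH 7.4.
3. Resuspend it in about 2 mL of the same buffer.
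4. Mix 590 µL of cells with 10 µg of methylated plasmid in a chilled 4 mm cuvette, and leave it on ice for two minutes.
5. Pulse at 2.0 kV, 25 µF and infinite resistance.
6. Add 1 mL of warm 2×YTG, transfer to a further 9 mL and incubate for 1–3 hours at 37°C.
7. Pellet at room temperature, resuspend in 0.5 mL and spread neat and tenfold diluted samples on selective clostridial growth medium.
8. Restreak several well-separated colonies and confirm that they carry the construct.

To check the batch, she divides the colony count by the product of the micrograms of DNA and the fraction of the transformation plated. A value near 10³ per microgram is ordinary for this procedure and gives her no reason to repeat it.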